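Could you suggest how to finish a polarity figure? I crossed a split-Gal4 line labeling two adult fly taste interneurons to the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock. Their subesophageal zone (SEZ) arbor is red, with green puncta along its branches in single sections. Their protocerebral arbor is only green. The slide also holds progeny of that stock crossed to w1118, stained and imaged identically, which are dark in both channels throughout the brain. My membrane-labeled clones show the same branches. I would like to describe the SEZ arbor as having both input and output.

You can describe it that way. SEZ puncta become doubtful when the reporter stock makes green signal there by itself, which can make a plain dendrite look mixed. That concern rests on limited qualitative evidence, so each stock has to be judged separately. Your w1118 progeny carry the reporter without Gal4, received the same treatment, and are blank. The signal in your experimental brains therefore depends on the driver.

Finish the figure in the usual way.

1. Show a membrane-labeled clone so that readers can see how the two arbors connect.
2. Show DenMark and Syt-eGFP separately and merged for each arbor, including single sections in which puncta lie on the branches.
3. Count the puncta on each arbor, and summarize the counts by brain.
4. Include a w1118 progeny brain at the same display settings.

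Write that the labeling indicates input and local output in the SEZ, with further output in the protocerebrum. You need no additional crosses to support that anatomical description.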